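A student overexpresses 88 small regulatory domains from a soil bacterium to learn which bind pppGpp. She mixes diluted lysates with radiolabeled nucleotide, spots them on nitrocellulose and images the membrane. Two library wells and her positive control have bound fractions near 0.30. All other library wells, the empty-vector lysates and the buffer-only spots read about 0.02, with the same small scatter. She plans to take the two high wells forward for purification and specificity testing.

**1. The empty-vector lysates read the same as buffer. Why does that matter?**

It shows that host proteins capture no detectable probe at this dilution. In many lysate screens, host GTP-binding proteins retain pppGpp, and overexpressed ones broaden the plate's distribution enough to push selective binders below the cutoff. That is when the whole library should be screened both with and without 100 µM unlabeled GTP. Here the baseline is already at the assay's floor, and the remaining library wells scatter no more than buffer does. There are no intermediate signals for the two high wells to overshadow.

**2. How should she call hits, and does she need another full pass?**

She should use the ordinary analysis. For each spot, she calculates fraction bound as (inner signal − inner area × outer-ring signal per area)/total signal. She then finds the mean and standard deviation of the 88 library wells, leaving the controls aside, and calculates Z = (fraction bound − mean)/standard deviation. She advances wells above 2.5 and checks that their raw values and spot images are convincing. Both high wells clear that threshold comfortably.

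Another full pass with GTP is unnecessary. The competitor aids discovery by removing interfering binding, and she has none to remove. Competition would not lift a well that already looks like buffer.

**3. What should she do with the two candidates, and what can she conclude?**

She should proceed as planned. She repeats the two wells, purifies both domains, and titrates each against labeled pppGpp to estimate its Kd. She then challenges binding with unlabeled pppGpp and GTP in separate reactions. Displacement by pppGpp alone supports selectivity at the concentrations tested, whereas displacement by both suggests that the domain accepts either nucleotide. Withstanding 100 µM GTP would not establish selectivity at the millimolar levels in cells. She should report the other domains as showing no detectable binding, since poor expression or weak affinity can also give a blank result.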